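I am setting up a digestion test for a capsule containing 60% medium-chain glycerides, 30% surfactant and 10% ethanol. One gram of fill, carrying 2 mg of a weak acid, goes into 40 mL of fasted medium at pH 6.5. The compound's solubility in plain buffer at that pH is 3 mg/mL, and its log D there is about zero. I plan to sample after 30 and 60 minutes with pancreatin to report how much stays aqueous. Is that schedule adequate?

Yes, your schedule suits this compound. Late samples can mislead when a poorly soluble, lipophilic drug is loaded near saturation in a medium-chain formulation. Such a drug depends on droplets and micelles to stay aqueous. It can drop into dense oil and precipitate in the first minutes of digestion, then partly return before anyone samples it.

Your whole dose gives only about 0.05 mg/mL, which is sixty times below its solubility in buffer alone. It therefore has no reason to precipitate. With a log D near zero, it also has little tendency to concentrate in the small volume of oil. Digesting the lipid removes nothing that the drug needs to stay dissolved, so you can run the ordinary test.

1. Disperse the fill in the medium at 37 °C for your standard period, and confirm that the pH is 6.5.
2. Add pancreatin and maintain the pH with titrant. Record both added volumes.
3. Withdraw samples at 30 and 60 minutes as planned, and add lipase inhibitor to each immediately.
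4. Keep a portion of each uncentrifuged. Spin the remainder under the same conditions, such as 9,800 g at 37 °C for 15 minutes, and collect the aqueous layer cleanly.
5. Assay both portions and calculate percent aqueous as 100 × aqueous concentration / total concentration. Allow for enzyme and titrant dilution when comparing concentrations with the starting dose.
6. Report the mean and spread of your replicates at each time.

Expect nearly all of the drug to be aqueous at both times. You can take that result at face value without adding a series of early samples.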